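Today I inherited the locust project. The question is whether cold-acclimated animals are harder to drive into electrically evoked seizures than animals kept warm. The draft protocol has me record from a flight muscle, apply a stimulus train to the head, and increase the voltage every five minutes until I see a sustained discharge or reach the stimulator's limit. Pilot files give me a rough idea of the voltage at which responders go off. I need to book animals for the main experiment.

I should randomly split each temperature group, giving half the full ladder and starting half comfortably above the typical pilot threshold, with identical rests and ceiling. Then I will compare the fractions seizing under both schedules, counting only working preparations.

In flies, weak trains can apparently suppress later seizures despite five-minute rests, unequally across genotypes, so never seizing need not mean a high threshold. That evidence is sparse and may not extend to locusts, which this split will check. Resistance under both schedules would support a baseline difference, while resistance only on the full ladder would suggest stimulation history.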